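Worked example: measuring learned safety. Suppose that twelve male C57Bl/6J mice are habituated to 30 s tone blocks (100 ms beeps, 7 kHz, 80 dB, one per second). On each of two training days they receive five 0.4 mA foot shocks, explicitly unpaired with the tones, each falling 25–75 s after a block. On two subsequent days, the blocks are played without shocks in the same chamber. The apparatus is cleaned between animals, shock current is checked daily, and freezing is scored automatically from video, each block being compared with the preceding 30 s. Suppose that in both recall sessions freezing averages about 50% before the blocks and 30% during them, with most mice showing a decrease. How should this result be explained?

The tones reduce freezing, but this design cannot show that they do so through learned safety.

The tempting explanation is that the mice fear the chamber and have learned that shocks never occur during the tone. However, 80 dB beeps can also make a frozen mouse startle or orient, and the software scores that movement as less freezing. Could this be enough? A fall from 50% to 30% is only six extra seconds of movement per block, or 0.2 s per beep, which is well within reach of such reactions.

Habituation does not exclude this, because it took place when there was little freezing to interrupt, and shocks can restore responses to a familiar sound. A direct effect of sound could also recur across mice and on both days.

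Add a group given identical habituation and shocks but no tones during training, then test it with the same blocks. A similar drop would point to the sound itself, whereas a clearly larger drop in the unpaired group would support learned safety.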